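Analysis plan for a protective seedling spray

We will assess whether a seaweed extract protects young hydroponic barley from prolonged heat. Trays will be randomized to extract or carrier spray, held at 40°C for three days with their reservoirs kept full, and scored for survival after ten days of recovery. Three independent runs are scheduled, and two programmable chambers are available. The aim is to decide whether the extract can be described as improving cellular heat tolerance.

Both sprays will be tested at 60% and near-saturated humidity, because shoots may dehydrate fatally despite immersed roots. At one humidity, merely closing stomata could pass for cellular protection.

We will calculate extract survival minus carrier survival at each humidity and compare those benefits within runs. A smaller benefit near saturation will implicate water retention, while a persisting benefit will suggest additional protection.

Humid air can favor survival despite reduced cooling, but that expectation comes from limited rice evidence. Leaf temperature and relative water content will show whether it applies to barley.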